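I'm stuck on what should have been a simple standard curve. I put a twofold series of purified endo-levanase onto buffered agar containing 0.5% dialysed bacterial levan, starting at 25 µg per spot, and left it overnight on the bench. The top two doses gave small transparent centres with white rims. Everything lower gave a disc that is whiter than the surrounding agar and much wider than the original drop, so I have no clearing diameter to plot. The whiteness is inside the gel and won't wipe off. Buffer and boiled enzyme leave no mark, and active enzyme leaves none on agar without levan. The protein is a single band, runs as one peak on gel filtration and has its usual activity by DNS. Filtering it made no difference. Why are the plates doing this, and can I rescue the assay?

The white discs are very likely real activity, so try plotting their outer diameter against log dose. Partial digestion by an endo-levanase can make high-molecular-weight levan agar cloudier, while extensive digestion clears it. That fits the clear centres at high doses and white rims where less enzyme has reached. Partly cut levan may aggregate and scatter more light. That mechanism is untested, but your controls argue strongly against contamination, salts or aggregates in the stock.

- Load 10 µL into identical wells in evenly poured plates, in triplicate, extending the series down to nanograms to find where diameter tracks dose.
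- Incubate in a humid box at a fixed temperature and time, say 30°C for 16 hours.
- Photograph against black with side lighting, and include standards on every plate. Measure the outer edge, since brightness rises and then falls with dose.

To confirm digestion, cut plugs from a clear centre, a white zone and distant agar. Melt them at 100°C and run 0.5 µL of each by silica thin-layer chromatography beside levan, fructose, sucrose, 1-kestose and nystose. Intact levan stays at the origin, so look for an oligosaccharide ladder in the white zone that is absent from distant agar. You can also incubate a plate longer or add concentrated enzyme to a white disc to see whether it clears.

If the edges are too vague, try flooding with ethanol to precipitate undigested levan, or use DNS for quantification, which is safer for comparing activities. Recheck the curve with each new levan batch.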